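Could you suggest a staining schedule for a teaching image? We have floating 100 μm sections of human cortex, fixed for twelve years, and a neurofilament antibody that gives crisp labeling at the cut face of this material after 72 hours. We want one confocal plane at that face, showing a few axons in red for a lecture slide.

Dense specimens can keep a reagent from their interiors, so that their contents are underreported. Coarse cellulose, for instance, yields too little sugar on analysis, probably because acid is slow to get inside. In long-fixed brain, antibody may likewise leave the middle dark, and counting axons through 100 μm could call for three rounds of fresh primary.

Your sections may well have dark centers too. To mislead you, however, those centers would have to contribute to the result. You are counting nothing and photographing only the surface, where this antibody already works.

Permeabilize and block as usual, give one 72-hour primary incubation at 4 °C, wash, apply secondary for two hours, and take your picture.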